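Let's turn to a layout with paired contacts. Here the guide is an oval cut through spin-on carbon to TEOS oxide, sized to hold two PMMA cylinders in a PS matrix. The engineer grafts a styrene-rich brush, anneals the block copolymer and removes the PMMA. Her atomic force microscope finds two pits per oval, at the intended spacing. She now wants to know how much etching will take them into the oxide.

Her tip cannot tell her what lies under those pits, so think about what the chains touch. The brush may give her PS-loving walls while the oxide goes on preferring PMMA. You might expect that to pull both cylinders to the bottom. But the floor can satisfy itself with its own carpet of PMMA, and every block in that carpet brings PS along. The cylinders then stop on tens of nanometers of polymer.

She can test each material, brushed and bare, with an annealed lamellar film 1.25 periods thick. If PS is at the air surface, islands reveal PS wetting and holes reveal PMMA wetting. Bare oxide is her PMMA-wetting control, especially in hot anneals.

We cannot assume that an oval plugs as deeply as a circle, so her essential measurement is a TEM section through both pits. She divides the residue by the in-hole oxygen etch rate, adds overetch, and checks her mask allowance. Then she runs directional oxygen, etches the oxide, strips, and measures both contacts.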